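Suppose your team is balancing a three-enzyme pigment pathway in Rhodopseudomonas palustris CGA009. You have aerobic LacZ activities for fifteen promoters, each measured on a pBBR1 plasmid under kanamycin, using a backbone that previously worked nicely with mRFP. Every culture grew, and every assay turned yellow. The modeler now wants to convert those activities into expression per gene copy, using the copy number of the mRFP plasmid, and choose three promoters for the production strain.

That conversion needs a denominator you haven't measured. Under kanamycin, swapping mRFP for lacZ can leave fewer plasmids than chromosomes, so growth and color may conceal mostly empty cells. Before modeling, run qPCR on total DNA from the actual lacZ cultures and divide marker copies by chromosomal dxs copies. If the answer is below one, rebuild for gentamicin at 300 µg/mL, the better default in this strain. Confirm that it stops wild type promptly and permanently, measure the ratio again, and give the modeler fresh activities.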